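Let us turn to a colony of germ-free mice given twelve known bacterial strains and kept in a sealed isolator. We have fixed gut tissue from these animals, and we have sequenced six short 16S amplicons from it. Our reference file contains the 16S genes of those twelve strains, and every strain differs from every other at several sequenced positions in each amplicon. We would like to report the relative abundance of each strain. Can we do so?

Yes, we can. You would have reason to hesitate if we were searching a huge unclustered database, where most entries have a near twin that differs only outside the reads. But look at our candidates. There are just twelve, and they all differ at positions we sequence, so there is no hidden twin to confuse with any of them. We assign the reads to regions by primer, fit the abundances jointly, and report each strain by name, with the usual controls. No allowance for indistinguishable references is needed.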